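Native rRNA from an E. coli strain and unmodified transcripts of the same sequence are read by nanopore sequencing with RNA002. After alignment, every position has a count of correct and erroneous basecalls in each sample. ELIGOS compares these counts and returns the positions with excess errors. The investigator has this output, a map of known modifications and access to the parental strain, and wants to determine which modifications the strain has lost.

A modification alters the pore current, which may cause basecalling errors. If the error fraction is p in native RNA and q in the control, the odds ratio is [p/(1 − p)]/[q/(1 − q)].

This ratio can be near one because the base is unmodified or because its modification scarcely affects basecalling. Counting every blank as a loss confuses these causes. Moreover, the current depends on several neighbouring bases together, so identical modifications can give different signals. Only a sample modified at that very position can show whether a blank is informative.

Normally, 23S m6A2030 is called, whereas m6A1618, all three m5C sites and 16S m4Cm1402 are missed. Dismissing all m6A would therefore hide a real loss at A2030. Reports from different labs are mixed, so treat this pattern as provisional until you have checked it. The procedure follows from this reasoning.

1. Process the parent identically to establish the detectable sites. Repeat this whenever the organism, chemistry, basecaller or detection program changes.
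2. Require an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, then tune on known parental sites.
3. Since signals spread, search about five nucleotides each way. The 16S m3U1498 signal can lie five upstream, and a neighbouring call does not establish a new site.
4. Label blanks undetermined where the parent is also blank or coverage is poor. The remainder are candidate losses or reductions.
5. Since thresholds discard information, examine p itself. A value near q supports loss, one near the parent's suggests a threshold artefact, and one between suggests partial modification. This is only semiquantitative.
6. Inspect the responsible gene and promoter, which is rlmJ for A2030. Confirm with SELECT or oligonucleotide mass spectrometry, ideally including knockout and complemented controls. Assess undetectable sites separately, for example by mass spectrometry.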